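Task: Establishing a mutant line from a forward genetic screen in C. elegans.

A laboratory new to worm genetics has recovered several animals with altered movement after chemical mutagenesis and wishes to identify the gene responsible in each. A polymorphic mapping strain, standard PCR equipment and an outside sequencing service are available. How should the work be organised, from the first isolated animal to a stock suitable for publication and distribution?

Secure each mutant as a frozen, true-breeding line, map it by sequencing, and confirm the gene experimentally. Begin by placing each animal on its own plate at 20°C and picking single progeny until all offspring show the phenotype. Keep one line per mutagenised parent, since siblings may share a mutation. Assign strain and allele numbers, freeze freshly starved L1 and L2 larvae, and test a thawed vial.

Cross wild-type N2 males to each mutant, as uncoordinated males often mate poorly. The F1 shows whether the allele is dominant, affected F1 sons from a recessive mutant indicate X linkage, and about one quarter affected F2 supports a single recessive locus. Complementation tests then group recessive alleles. Start backcrossing now, aiming for four to six rounds.

In parallel, cross males of the mapping strain, usually Hawaiian CB4856, to the mutant. Pick 20 to 50 affected F2 singly, check that they breed true, and pool their progeny for sequencing at 20 to 30 times coverage or more. Sequence the starting strain too, to subtract background variants. The gene lies where Hawaiian alleles disappear, and MiModD can perform this analysis. Prioritise nonsense, splice and missense changes there, checking known movement genes in WormBase. If the Hawaiian background obscures the phenotype, pool recombinants from an N2 backcross and map with the mutagen-induced variants instead.

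Confirm the candidate by Sanger sequencing, then by failure to complement a known allele, transgenic rescue or recreating the change with CRISPR. Ordering an existing allele from the Caenorhabditis Genetics Center (CGC) is easiest for a new laboratory, although dominant mutations are better tested by CRISPR. Backcrossing alone cannot exclude closely linked mutations.

Finally, establish the backcrossed stock from one genotyped homozygote, quantify its movement blind alongside N2, and freeze several vials in two locations. Register laboratory designations with WormBase, report the lesion and number of backcrosses, and offer the strain to the CGC.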